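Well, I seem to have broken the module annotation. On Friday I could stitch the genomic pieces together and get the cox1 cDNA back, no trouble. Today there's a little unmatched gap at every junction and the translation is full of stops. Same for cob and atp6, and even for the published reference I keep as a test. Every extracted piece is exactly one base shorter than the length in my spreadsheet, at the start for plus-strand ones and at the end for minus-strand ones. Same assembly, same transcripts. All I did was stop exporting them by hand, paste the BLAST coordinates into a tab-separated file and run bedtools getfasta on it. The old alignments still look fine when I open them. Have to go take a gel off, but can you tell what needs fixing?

Subtract one from the start column and leave the end alone. BLAST coordinates are 1-based and inclusive, whereas BED starts are 0-based, so bedtools drops the lowest-coordinate base of every module and shifts your reading frame. Your annotation is fine.

Rebuild the file from the original BLAST values with six columns: contig, smaller coordinate minus one, larger coordinate, name, 0 and strand. With the genome as subject, a hit is minus-strand when sstart exceeds send. For example, both 101 to 200 and 200 to 101 become start 100, end 200.

Rerun bedtools getfasta with -s, trying the published reference first. The lengths should match your spreadsheet, and cox1 should stitch together as it did on Friday.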